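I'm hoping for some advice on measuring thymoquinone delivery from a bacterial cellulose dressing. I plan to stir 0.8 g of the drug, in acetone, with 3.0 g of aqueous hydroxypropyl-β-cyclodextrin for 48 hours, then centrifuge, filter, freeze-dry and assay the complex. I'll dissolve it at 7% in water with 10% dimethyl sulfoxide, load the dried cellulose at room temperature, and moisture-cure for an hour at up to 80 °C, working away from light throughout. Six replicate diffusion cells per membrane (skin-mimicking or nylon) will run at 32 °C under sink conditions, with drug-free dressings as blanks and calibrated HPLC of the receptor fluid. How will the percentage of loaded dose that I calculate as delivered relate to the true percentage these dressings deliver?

The two should agree within experimental error, provided you calculate the loaded dose from your assay of the complex and the amount taken up by each dressing.

The step that gives me pause is curing, since thymoquinone can degrade in water and is somewhat volatile. Darkness, complexation and the short exposure should limit losses, although I wouldn't assume they are zero at 80 °C. But would a loss make your percentage wrong? Your diffusion cells test the finished, cured dressings, and HPLC measures the intact drug that actually arrives, separated from its breakdown products. Anything destroyed during curing is drug that these dressings really fail to deliver. If you load 100 units, lose 10 and deliver 45, both your calculated and the true delivery are 45% of the loaded dose. Only the separate question of what fraction of the surviving drug is released would need a post-cure assay.

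Divide the cumulative receptor amount, corrected for samples withdrawn, by the loaded dose, and report that for each membrane.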